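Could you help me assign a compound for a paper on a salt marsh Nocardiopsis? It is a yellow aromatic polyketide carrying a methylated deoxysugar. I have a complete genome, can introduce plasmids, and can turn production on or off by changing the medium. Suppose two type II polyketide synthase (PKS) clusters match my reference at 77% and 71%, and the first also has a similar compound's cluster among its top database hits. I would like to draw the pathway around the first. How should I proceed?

A pathway drawn now could credit the backbone to the wrong cluster. Both of your clues point the wrong way in Streptomyces sp. CA-256286. Its griseusin producer has lower identity on every reference gene, while only the competing cluster brings up the closely related auricin pathway among its top hits. Dividing the work between the two is also mistaken there, since the weaker match makes the backbone.

Why would that happen? Conserved core genes may say more about ancestry than about the finished molecule, or the reference might be misassigned. These are only possible explanations, and you would do the same experiments under either.

The example is a Streptomyces one, and results are not uniform between labs, so settle the matter directly in your Nocardiopsis.

1. Retain both clusters, treating the percentages as a shortlist.

2. Try placing the sugar genes. Use characterized enzymes that make and methylate your deoxysugar as tblastn queries against the full genome. Leave any N-acetylcysteine adducts out of your list of decorations, as they are likely products of general mycothiol detoxification.

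3. See whether the strongest hits gather beside a ketosynthase, chain length factor and acyl carrier protein. If they do so in only one candidate, propose that it makes the whole yellow compound.

4. Give the most care to comparing expression. Sample matched cultures in your two media, assay the compound, and measure each candidate's ketosynthase RNA by RT-qPCR. The probable producer is the one that increases with the compound while the other does not.

5. Disable that candidate's ketosynthase or chain length factor. In production medium, look for the compound to vanish and then reappear when you supply the intact gene.

Draft your figure around the cluster with both the minimal PKS and the sugar genes, and put it through these tests first, even if it is the 71% match.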